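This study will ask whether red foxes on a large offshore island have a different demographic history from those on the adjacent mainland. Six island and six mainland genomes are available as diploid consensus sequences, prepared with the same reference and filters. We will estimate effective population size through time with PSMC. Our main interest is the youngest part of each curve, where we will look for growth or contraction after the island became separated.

A single run per fox would leave the main question exposed to a known artifact, an extreme peak in one recent interval that mimics growth followed by collapse. Splitting the first interval often serves as the remedy. However, there is a species in which it clears some genomes while giving others a new peak, so we will check its effect in each fox.

1. We will analyze every genome with the unsplit `-p "4+25*2+4+6"`, the two-way `"2+2+25*2+4+6"` and the four-way `"1+1+1+1+25*2+4+6"`. Inputs and all other options will be identical. The unsplit run is essential, as only it can show whether splitting introduced a peak.

2. We will draw each fox's three curves on the same axes and look for a single interval standing far above its neighbors. Broad rises across several intervals will not count against a curve.

3. Where the curves agree and contain no spike, we will retain the default.

4. Where a spike is present under only some patterns, we will give it no biological meaning and will select the curve that minimizes such peaks for that fox. A split qualifies if it removes a spike without adding another. This rule is serviceable, although it is not known to estimate history better than a common pattern would.

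5. Where a spike remains under all three patterns, we will examine data quality, including coverage and filtering. That period will stay unresolved unless a different method supports the feature.

6. We will state the selection rule, tabulate the pattern used for each fox and place the unselected curves in the supplement.

7. We will replot any apparent island and mainland difference with all twelve foxes under one pattern, since mixing patterns can itself create a difference. Only contrasts that also appear there, and that do not rest on a shifting peak, will enter our conclusions.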